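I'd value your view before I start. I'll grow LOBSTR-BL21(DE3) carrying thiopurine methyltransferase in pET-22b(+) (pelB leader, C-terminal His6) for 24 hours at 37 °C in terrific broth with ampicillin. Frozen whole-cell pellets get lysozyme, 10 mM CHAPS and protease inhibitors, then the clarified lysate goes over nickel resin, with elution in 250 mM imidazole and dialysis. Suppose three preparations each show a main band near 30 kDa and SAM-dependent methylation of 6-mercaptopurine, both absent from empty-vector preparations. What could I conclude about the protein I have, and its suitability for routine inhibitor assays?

You could conclude that you have reproducibly made soluble, active recombinant thiopurine methyltransferase, and that it is a reasonable reagent for routine inhibitor assays. The enzyme is about 28 kDa before tagging, so the band fits. Both band and activity are absent from the empty-vector preparations, which makes a co-purifying host enzyme a very unlikely explanation.

I did wonder whether the pelB leader comes off. Lysing whole cells recovers unexported precursor along with periplasmic protein, and the C-terminal tag captures both. The leader adds only about 2 kDa, so a band near 30 kDa doesn't tell you which form you have. But would that matter? It would have to disrupt folding or alter binding at the active site. This enzyme tolerates N-terminal tags, and you are measuring turnover in the very material you will use, after clarification and dialysis. If some precursor were inactive, it would lower activity per milligram, which cancels when each inhibitor is compared with an uninhibited control from the same batch. You don't need to settle the exact N-terminus for this purpose.

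I would go ahead. Choose an enzyme amount and incubation time that give linear product formation, hold SAM and 6-mercaptopurine at fixed concentrations near their Km values, and match the solvent across wells. Freeze single-use aliquots and match batches by activity, and you should get useful, comparable IC50 values.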